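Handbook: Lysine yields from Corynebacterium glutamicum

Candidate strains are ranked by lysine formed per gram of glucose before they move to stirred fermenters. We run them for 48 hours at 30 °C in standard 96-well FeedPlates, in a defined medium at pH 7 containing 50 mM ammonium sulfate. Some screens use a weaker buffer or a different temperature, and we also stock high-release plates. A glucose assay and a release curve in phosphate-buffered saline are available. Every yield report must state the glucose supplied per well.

1. Calibrate in the complete culture medium, including ammonium sulfate, without cells. This matters most. Ammonium roughly halves measurable delivery from standard plates, with little further change above about 20 mM. A saline curve overstates the feed about twofold even at matched pH and osmolality. Glucose may react with ammonia inside the silicone, but whether cells can use any products is unknown.

2. Calibrate each plate type separately. One high-release formulation has a larger burst and barely responds to ammonium, pH or osmolality, so the standard plate's corrections and intercept do not carry over.

3. Assay three separate wells per time point across 48 hours. Weigh to correct for evaporation, which would otherwise inflate the result.

4. Fit m = v × t + m0, where m is glucose mass, v is rate and t is time. Retain m0 to capture the initial burst. For standard plates in this medium, omit points above about 13 mg, where release saturates.

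5. Vary osmolality, pH and temperature one at a time to cover the other screens. Standard plates release faster in more dilute, warmer or distinctly acidic media, but change little between pH 6.5 and 8.

6. Predict combinations with m = v_ref × Π(v_i / v_ref) × t + m0. Here v_ref is the reference rate, v_i is the rate with only factor i changed, and Π means multiplying the ratios.

7. Test combinations left out of the fit, since factors may interact. Aim for agreement within the 10% well-to-well tolerance. Measure acidic, ammonium-free media and complex media directly, because the model may not hold there.

8. In cultures, confirm near-zero residual glucose and a low oxygen transfer plateau after the batch phase. These indicate glucose limitation. Then divide the lysine formed by the calibrated glucose supply.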